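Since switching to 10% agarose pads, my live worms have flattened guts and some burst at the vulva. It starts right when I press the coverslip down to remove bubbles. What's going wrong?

You're crushing them. A 10% pad is much stiffer than a 2% one, so the worms absorb the pressure when you push, and adults rupture at the vulva, their weak point.

1. Stop pressing. Touch one edge of the coverslip to the pad and lower it slowly with forceps. Leave any bubbles that aren't over an animal, and remount if they are.
2. Check the liquid. Too little lets capillary force pull the coverslip down, so add slightly more if worms flatten without pressing. Use fresh pads made in M9, and seal with VALAP for long sessions to prevent drying.
3. Make the pad level. Cast it between slides raised on tape spacers, since an uneven surface traps bubbles and pinches animals. Let the molten agarose clear of bubbles first.

To confirm, mount two slides, press only one, and compare them immediately and after ten minutes. Damage only on the pressed slide settles it, while gradual flattening on both points to drying.

If you switched to 10% for drug-free immobilization, use about 1 µL of 0.1 µm polystyrene bead suspension, which holds worms by friction. If they still flatten, drop to 5%, or use 2 to 3% pads with 5 mM levamisole if anesthetic is acceptable. Exclude the squashed animals from measurements, because compression distorts gut and lumen width.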